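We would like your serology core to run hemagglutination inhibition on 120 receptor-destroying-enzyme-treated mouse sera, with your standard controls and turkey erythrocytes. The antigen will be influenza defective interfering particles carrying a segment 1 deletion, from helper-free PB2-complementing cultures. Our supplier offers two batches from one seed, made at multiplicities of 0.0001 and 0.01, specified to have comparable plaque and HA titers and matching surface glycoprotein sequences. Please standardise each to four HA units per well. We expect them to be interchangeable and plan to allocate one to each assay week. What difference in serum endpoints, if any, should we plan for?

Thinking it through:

What sets an inhibition endpoint? Mainly, it is the antigenicity of the hemagglutinin and how much of it the antibodies must block. These batches share a seed and glycoprotein sequences, and each will be adjusted to four HA units. So I start by expecting the same titers.

Could multiplicity change what the particles became in culture? Higher multiplicity lets additional defective genomes accumulate through coinfection. But both multiplicities are low, and the comparable plaque and HA titers argue against a large shift in particle quality. The assay also needs no replication, so interference between genomes has no route to the readout.

Might one batch carry more antigen that soaks up antibody without agglutinating cells? A longer culture could release more debris or free hemagglutinin, which would lower endpoints. I see nothing in the specifications pointing that way, and it would take a substantial excess to move titers by a full dilution.

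What do the particles do to the erythrocytes while the plate sits? Their neuraminidase can remove receptors and release the cells, mimicking inhibition in a late reading. Some neuraminidase variants also agglutinate cells themselves. Matching sequences make either effect likely to be shared, and the usual timed reading limits elution. Could the sera interfere? Enzyme treatment deals with the usual nonspecific inhibitors, and serum controls reveal nonspecific agglutination.

Does using one batch per week matter? It ties batch to any weekly change in erythrocytes, but our routine reference sera and antigen back-titration should expose meaningful drift.

I would treat the batches as interchangeable and run the schedule you propose. I am fairly sure there will be no systematic difference, with most repeat endpoints agreeing within one twofold dilution.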